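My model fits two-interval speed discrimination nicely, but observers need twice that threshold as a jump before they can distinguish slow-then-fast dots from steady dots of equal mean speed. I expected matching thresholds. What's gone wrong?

Probably only the expectation. A jump from V − d to V + d measures 2d, but differs from the steady dots by only d. Someone comparing end speeds with ordinary sensitivity therefore needs exactly your doubled jump. Refit against d and the thresholds should match.

That wouldn't prove the strategy. Comparing the changes within intervals involves four speed estimates instead of two, costing √2 on the full jump. If each speed also gets half the viewing time, with independent noise averaged over time, that costs another √2, again predicting doubling. To separate these, vary base speed widely between intervals, which spoils end-speed comparison.

Run the actual jump trials through your model with its parameters fixed, trying both end speed and second-half minus first-half speed as the decision variable, and compare thresholds at the same d′.

If observers still fall short, the likely omissions are temporal smoothing and uncertainty about when the jump occurs. Try a midpoint tone and, separately, a 200 ms midpoint blank in both stimuli. Improvement with both suggests adding timing uncertainty, while improvement only with the blank favours a temporal filter.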